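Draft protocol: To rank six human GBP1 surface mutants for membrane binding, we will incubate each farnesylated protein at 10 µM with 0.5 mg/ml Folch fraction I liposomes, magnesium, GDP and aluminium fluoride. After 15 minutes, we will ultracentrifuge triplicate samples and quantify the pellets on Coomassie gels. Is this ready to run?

Comments: The assay equates becoming heavy with being bound. Any protein that builds large structures unaided can sediment without touching its intended partner. Activated GBP1 does so, and your ranking could therefore reflect polymerisation.

With Folch, it can form mainly free discs and stacks, even with extra phosphatidylserine or PI(4,5)P2 for charge. The reason is unknown and other labs' findings vary, so check your material first:

1. Use brain polar lipid extract, or run it beside Folch containing 25% cholesterol.
2. Include a liposome-free reaction for each protein.
3. Put Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the liposomes. Excite at 495 nm and subtract directly excited acceptor emission.
4. Rank mutants by the rise in I590/(I590 + I520) on activation.
5. Dilute tenfold for negative staining, and confirm that the apparent binders fringe the vesicles.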